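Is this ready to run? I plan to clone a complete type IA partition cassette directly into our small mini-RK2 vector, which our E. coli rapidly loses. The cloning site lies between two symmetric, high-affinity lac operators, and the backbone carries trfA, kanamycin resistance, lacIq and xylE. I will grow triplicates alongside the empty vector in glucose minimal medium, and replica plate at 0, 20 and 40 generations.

Best answer: People often worry that mini-RK2 is too stable for this assay, but you already know that yours is lost.

Direct cloning also puts a roaming DNA-binding protein near essential genes, which it can silence if it has an open route to them. That is probably how ParB makes functional cassettes look inactive on small vectors.

Your vector already has the recommended arrangement for closing that route. The cassette lands between two operators, with the replication, selection and reporter genes outside. Operators alone would be insufficient, but your backbone's lacIq supplies the extra repressor, and your medium contains no inducer to release it. Clone straight into that site and run the assay as written.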